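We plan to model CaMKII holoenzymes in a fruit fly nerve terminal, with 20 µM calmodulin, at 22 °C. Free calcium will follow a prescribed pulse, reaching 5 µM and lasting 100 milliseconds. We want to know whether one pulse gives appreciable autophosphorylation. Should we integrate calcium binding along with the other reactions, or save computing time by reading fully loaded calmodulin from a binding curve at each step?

The choice turns on having a brief, subsaturating input drive a sensor whose parts respond at different speeds. A binding curve makes every part keep pace. In reality, the input may be gone before the slow part is ready, and the fast part then resets.

Calmodulin's C-lobe is the slow part here, and its N-lobe the fast one. The curve could therefore suggest that a single pulse switches on the kinase when several are needed.

For well-mixed monomers given a limited calcium addition, equilibrium loading can raise predicted autophosphorylation at one second 100-fold or more above lobe-resolved kinetics, probably because the lobes are seldom full together. The contrary error, from letting only full calmodulin bind, is just severalfold. However, that gap mixes slow loading with calcium depletion. Your prescribed pulse cannot be depleted, and you have fly holoenzymes, so the overestimate is only a suspicion until you recompute it.

I would integrate the binding. Track zero, one and two ions per lobe on free and kinase-bound calmodulin, keeping free calcium on your waveform. If that is too expensive, retain the kinetics but load each lobe's two ions together. Test any cheaper version against the nine-state model on one representative pulse before adopting it.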